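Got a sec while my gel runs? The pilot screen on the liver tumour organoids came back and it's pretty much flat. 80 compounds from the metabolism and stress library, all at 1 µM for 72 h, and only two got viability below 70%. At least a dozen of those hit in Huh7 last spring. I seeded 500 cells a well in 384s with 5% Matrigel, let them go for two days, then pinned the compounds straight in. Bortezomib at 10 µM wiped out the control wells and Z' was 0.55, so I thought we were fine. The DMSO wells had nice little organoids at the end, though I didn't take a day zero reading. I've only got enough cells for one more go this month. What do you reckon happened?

My bet is that the organoids grew too little in 72 hours for a 1 µM screen to show much. Many metabolism and stress compounds mainly slow proliferation, which is obvious in fast-growing Huh7. If your controls grew only 1.4-fold, complete arrest would still read as 71% viability. Bortezomib and the Z' only show that you can detect outright killing.

There are three other possibilities worth considering:

- The medium may be protective. B27, N-acetylcysteine and plentiful nutrients can mask oxidative and metabolic vulnerabilities, so drop the antioxidants during treatment if the organoids tolerate it. Any Y-27632 from seeding was also still there. It can mask killing by GCN2 inhibition in colon tumour spheres, though that may not carry over to liver or other compounds.
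- The dose may be too low for primary cells, which adding 10 µM would address.
- The pins may have underdelivered, or the library may have deteriorated. Bortezomib at 10 µM could kill even after a poor transfer. Check with a fluorescent dye in mock Matrigel wells, and use an intermediate dilution if delivery is off.

Before spending any organoids, pin your dozen old hits onto Huh7 at 1 µM in both their usual medium and organoid medium, with a few hand-dosed from fresh stock. Failure only in organoid medium implicates the medium, while activity only with hand dosing implicates the pins or library. If everything works, growth rate or real resistance is likeliest. Any early and late pictures from the pilot could also give you a rough growth estimate.

For the rerun, I'd take those twelve plus your two hits at 0.1, 1 and 10 µM in triplicate, adding a second medium if the Huh7 test points that way. Let the organoids form for three to four days, then treat for six, topping up with drug-containing medium halfway. If you seed with Y-27632, add a 1 µM set with it washed out before dosing. Give that set its own DMSO wells, since some organoids stop growing without it. Read a few wells on a separate plate at dosing so you can tell arrest from killing, and include a bortezomib titration.

If the controls double at least twice and it's still flat with delivery confirmed, I'd believe this tumour simply differs from Huh7 and follow up your two hits.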